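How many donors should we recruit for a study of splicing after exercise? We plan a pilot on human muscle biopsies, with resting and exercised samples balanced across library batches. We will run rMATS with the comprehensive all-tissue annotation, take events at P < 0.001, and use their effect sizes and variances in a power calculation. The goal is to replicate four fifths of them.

Best answer: Batch confounding is the usual fear with a pilot, but your balanced layout takes care of it.

I would look instead at where the targets originate, which is a catalogue describing far more than you sample. When software tests catalogue entries, a convincing change can attach to an entry that is absent, probably through signal shared with something present. More replication needn't expose this, because the same misattribution can recur.

In your pilot, an isoform from another organ could define an event that muscle never produces. Its effect size would enter the calculation, and you might recruit donors to replicate a nonexistent splicing choice.

Settle the target list before the sample size. Unexpressed isoforms give rMATS additional event templates and can lengthen its list with real and false calls alike, and P < 0.001 won't clear out all the false ones. Rerun the same alignments with isoforms supported in either resting or exercised muscle, and flag calls found only with the comprehensive file. Check both paths against muscle long reads, or demand split reads at each defining junction across the pooled samples. For a cassette exon, that means the skipping junction and each inclusion junction. As these checks are unvalidated, confirm key targets by RT-PCR. Then calculate power from the supported events, including flagged ones that pass.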